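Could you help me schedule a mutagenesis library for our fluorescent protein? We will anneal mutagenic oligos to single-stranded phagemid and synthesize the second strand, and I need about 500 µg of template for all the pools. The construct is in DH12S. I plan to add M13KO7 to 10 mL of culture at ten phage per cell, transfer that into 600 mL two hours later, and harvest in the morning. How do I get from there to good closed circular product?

The transfer two hours after infection is what puts your library at risk. With DH12S and M13KO7, template yield follows the number of cells initially infected. Their descendants cannot be relied on to keep producing, so a diluted culture can give no detectable ssDNA, even with your generous helper dose. Grow the full volume first, and then infect it.

1. Set up three 2 L baffled flasks, each holding 200 mL of 2xYT with your phagemid antibiotic. A good flask can exceed 300 µg, so three allow a margin. One fuller flask would aerate poorly.
2. Grow at 37 °C and 225 rpm to OD600 0.6. Infecting at 0.05–0.1 would cut your yield several-fold.
3. Add 3–5 phage per cell, calculating pfu as that ratio × OD600 × 8 × 10⁸ × mL. About 3 × 10¹¹ pfu per flask suffices.
4. Incubate for 30 minutes still and 90 minutes shaking. Add kanamycin to 75 µg/mL and shake overnight, undiluted.
5. Before purifying, digest the particles from 1 mL in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K for an hour at 42 °C. Look for a strong phagemid band on 0.7% agarose.
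6. Clear and filter the supernatant, add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, and leave it at 4 °C for at least an hour.
7. Pellet the particles, lyse them in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
8. Use one high-capacity anion-exchange midi column per flask, checking its rating. Silica purification tends to give nicked or linear second-strand product, and phenol-chloroform alone may give none.
9. Confirm that A260/A280 is near 1.8, and try one small synthesis before committing your oligo pools.

Other labs report mixed experience with dilution, so include a small diluted side culture on your gel to see how yours behaves.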